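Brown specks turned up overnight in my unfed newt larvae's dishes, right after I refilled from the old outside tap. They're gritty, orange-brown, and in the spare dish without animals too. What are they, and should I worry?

They're very likely rust flakes from the old tap or its pipe. Their presence in the spare dish rules out anything the larvae produced, and grittiness fits mineral rather than mould. Dissolved iron can also oxidise and settle overnight from water that looked clear.

A little rust is mostly harmless, but I'd move the larvae today, because fine iron deposits can irritate gills, and old plumbing can also shed copper, zinc or lead. Use a wide-bore pipette to put them in clean dishes of your usual water at the same temperature. If the tap is on the mains and the water went in untreated, chlorine or chloramine is the more urgent concern, so use a conditioner that handles both.

To confirm, run some tap water through a white coffee filter and leave another jarful overnight. Orange grit on the paper means pipe flakes, while new sediment in filtered water means dissolved iron. A magnet may pick up some flakes, though plenty of rust won't respond.

Watch for pale or shrunken gills, poor balance or a weak response to touch over the next two days. If they look normal, carry on and note the exposure in your records. Should you need that tap again, flush it for several minutes, then aerate the water overnight, filter it and condition it.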